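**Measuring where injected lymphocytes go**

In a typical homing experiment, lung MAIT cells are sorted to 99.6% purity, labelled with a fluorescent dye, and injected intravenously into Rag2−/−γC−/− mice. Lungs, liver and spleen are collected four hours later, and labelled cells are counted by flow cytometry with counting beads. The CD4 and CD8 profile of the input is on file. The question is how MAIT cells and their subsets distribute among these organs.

Sort purity becomes misleading when a graft has time to expand. Over a couple of weeks in these hosts, stray conventional T cells can become a sizeable minority. Experiments of that length benefit from a short, early course of anti-CD4 and anti-CD8, which clears them while largely sparing the eventual MAIT subset mixture.

Here the organs are collected after four hours, too soon for meaningful proliferation. The sort is therefore an adequate safeguard, and the usual analysis applies without depleting antibodies.

Gate on live, dye-positive T cells and confirm tetramer binding. Calculate the number in each sample as cell events divided by bead events, multiplied by the number of beads added. Scale for the fraction of the organ stained, then divide by the number injected to obtain recovery. Repeat for CD4+, CD8+ and double-negative cells, using each subset's own input number as the denominator. As in any homing assay, use intravascular labelling if cells within blood vessels must be distinguished from those in tissue. Report the values as the early distribution of transferred MAIT cells.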